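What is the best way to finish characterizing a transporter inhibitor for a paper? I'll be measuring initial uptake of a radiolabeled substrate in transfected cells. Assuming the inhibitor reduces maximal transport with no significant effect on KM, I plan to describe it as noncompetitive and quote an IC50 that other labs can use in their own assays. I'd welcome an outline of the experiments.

Failing to detect a KM change does not show that IC50 is independent of substrate. In HEK293 cells, noribogaine inhibits the human serotonin transporter with just your pattern, yet its IC50 falls to about a third when plentiful serotonin is included from preincubation onward. It is too early to say whether other inhibitors share this behavior, so test yours.

Most importantly, collect full uptake inhibition curves far below and well above KM, such as 0.1 and 10 µM for a KM of 2 µM. Do each with and without substrate in the preincubation, using one fixed inhibitor exposure time.

Next, obtain saturation curves under matching conditions and fit v = Vmax × S/[KM(1 + I/Kic) + S(1 + I/Kiu)]. Here S is substrate, I is inhibitor, and Kic and Kiu are the competitive and uncompetitive constants. If the apparent KM this predicts lies within your measured confidence interval, you could have missed a real drop.

Write "uncompetitive component" if high substrate lowers IC50 either way, and "dependent on prior exposure" if it needs preincubation. Reserve "noncompetitive" for precise, matching IC50 values, and state the substrate range.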